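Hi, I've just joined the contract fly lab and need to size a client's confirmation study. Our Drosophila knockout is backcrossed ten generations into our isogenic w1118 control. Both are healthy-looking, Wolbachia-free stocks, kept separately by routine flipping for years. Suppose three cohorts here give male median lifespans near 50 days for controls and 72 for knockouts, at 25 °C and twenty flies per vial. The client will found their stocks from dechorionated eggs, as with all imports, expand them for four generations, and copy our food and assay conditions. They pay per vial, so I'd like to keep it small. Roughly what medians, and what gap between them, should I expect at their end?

The 22-day gap belongs to two stocks, each carrying its genotype and whatever it has acquired during years of separate flipping. Ten backcrosses make the original background an unlikely explanation, and any linked variants or later mutations will travel with the flies. Three cohorts argue against chance, but each resamples the same stock histories.

On arrival, the eggs are dechorionated. Chromosomes pass through unchanged, and Wolbachia is already absent. Gut bacteria and faecally transmitted viruses, including Nora virus and Drosophila C virus, are largely discarded with the chorion. Such infections can persist in one healthy-looking stock, miss its neighbour and substantially shorten life. Four generations of expansion erase handling effects and allow local bacteria to colonise, but do not restore the original infections. Matching food and density does not restore them either.

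The forecast therefore depends on which median is unusual. Clean w1118 males can live into their sixties or seventies at 25 °C, so 72 days needs little explanation, while 50 is somewhat short. Diet could account for that, and the knockout could truly add 44 percent. However, such large genetic extensions are uncommon, whereas unnoticed infections are common. The likelier outcome is that cleaning lifts the controls substantially and the knockouts little.

With a lifespan standard deviation near 12 days, detecting a five-day difference at 80 percent power requires about 90 independent males per genotype. Allowing for shared vial effects and losses roughly doubles that number. Two or three vials would be adequate only if most of the original gap survived.

Expect medians near 68 days for controls and 73 for knockouts, a gap of about five days that could be zero. Budget ten vials of twenty males per genotype. Infection of the control stock is an unproven risk, so substantial shrinkage is more likely than not, while the exact medians are rough.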